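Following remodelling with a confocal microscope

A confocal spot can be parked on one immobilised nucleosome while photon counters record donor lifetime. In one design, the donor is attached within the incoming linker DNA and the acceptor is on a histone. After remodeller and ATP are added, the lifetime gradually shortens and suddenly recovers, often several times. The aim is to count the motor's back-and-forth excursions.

Before counting, compare sliding of this construct with matched unlabelled and exit-labelled nucleosomes on a native gel, dividing product intensity by total nucleosome intensity. Shorter lifetimes mean higher FRET, and a dye entering the core may block progress whatever the detector. If the construct shifts less, recoveries may be label-induced failures.

Also record with enzyme alone and with a non-hydrolysable ATP analogue. Binding can produce roughly half the FRET gain and just as many recoveries, so ascribe only the surplus to hydrolysis. Support for dye obstruction is thin and inconsistent across laboratories, so check each new construct.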